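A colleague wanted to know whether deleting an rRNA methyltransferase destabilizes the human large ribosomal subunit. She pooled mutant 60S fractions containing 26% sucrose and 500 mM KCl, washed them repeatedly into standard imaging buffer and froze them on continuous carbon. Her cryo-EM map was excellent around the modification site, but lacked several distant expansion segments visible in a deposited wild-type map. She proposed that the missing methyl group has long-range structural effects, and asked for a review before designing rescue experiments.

The proposal is premature because the washes removed the sucrose. Free subunits treated this way can aggregate and lose peripheral order, even on carbon and with a core near 2 Å. The deposited sample may also have been handled differently. She should prepare mutant and wild type side by side, keeping sucrose during both concentration and freezing.

1. Examine the existing map to see whether the weak regions lie on a common face, which would suggest contact with an interface.
2. Dilute each fresh pool once, sixfold, to 12% sucrose and 100 mM KCl. The diluent needs (6 × target − pool)/5 of each solute, or 9.2% sucrose and 20 mM KCl for a pool like hers. Include 20 mM HEPES pH 7.5, 2 mM MgCl₂ and 2 mM DTT.
3. Bring the subunits to about 2 µM by ultrafiltration, omitting all washes and gel filtration. Snap-freeze the stock if necessary.
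4. When ready to plunge, dilute tenfold into 20 mM HEPES pH 7.5, 100 mM KCl, 1.5 mM MgCl₂, 0.5 mM spermidine, 0.04 mM spermine and 1 mM DTT. This yields 200 nM particles in 1.2% sucrose. Any other dilution needs a separate sucrose adjustment.
5. Leave 4 µL on glow-discharged thin carbon for 40 seconds at 4 °C, then blot and plunge.
6. Screen nearby sucrose levels for aggregation and contrast, since the supporting evidence is slight and the mechanism and optimum are uncertain. If available, use tomograms to check ice thickness, particle depth and clustering at hole edges.
7. Compare the original mutant, new mutant and wild-type maps using equal particle numbers and the same filter, around 6 Å.

If the segments reappear in the mutant, preparation is the likely explanation. Weakness in both genotypes may be ordinary mobility. Rescue experiments become worthwhile if a difference specific to the mutant survives this matched preparation.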